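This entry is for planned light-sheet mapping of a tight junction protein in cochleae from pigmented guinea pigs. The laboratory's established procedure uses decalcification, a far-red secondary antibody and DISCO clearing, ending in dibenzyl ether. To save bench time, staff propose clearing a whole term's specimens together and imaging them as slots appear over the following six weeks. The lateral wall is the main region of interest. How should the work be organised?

1. Book the microscope first, and clear only what can be imaged within a week. In pigmented mice, stained cochleae kept in dibenzyl ether beyond one to two weeks almost always develop nonspecific far-red and near-infrared fluorescence in the stria vascularis. It can beat the real label, and our bet is that the long stay in solvent does it. We suspect guinea pigs could do the same, and the limit costs little.
2. Process spare cochleae without primary antibody. Image them on day one, beside the samples, and through the proposed six weeks at fixed settings. Rising strial fluorescence is nonspecific, which a single late image of a stained sample cannot reveal.
3. If waiting is unavoidable, make ethyl cinnamate the first try, since it can keep mouse signal and background stable for up to several weeks. Dehydrate spares at room temperature in 20, 40, 60, 80 and 100% ethanol for an hour each, then fresh 100% overnight. Give them at least one night in ethyl cinnamate and repeat step 2.
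4. Until those controls support a change, retain the established procedure in small batches, each imaged within its week.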